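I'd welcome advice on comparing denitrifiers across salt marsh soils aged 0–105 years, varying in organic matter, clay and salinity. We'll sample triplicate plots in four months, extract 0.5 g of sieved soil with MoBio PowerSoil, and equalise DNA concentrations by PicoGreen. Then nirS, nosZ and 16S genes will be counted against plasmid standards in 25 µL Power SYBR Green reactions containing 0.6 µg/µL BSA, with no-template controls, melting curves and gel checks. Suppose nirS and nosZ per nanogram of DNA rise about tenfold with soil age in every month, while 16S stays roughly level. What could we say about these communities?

If this trend proved false despite clean controls, I would first suspect co-extracted inhibitors, which blanks, melting curves and plasmid standards cannot reveal. To create it, they would have to suppress both functional assays about tenfold, a little over three cycles, in young soils while sparing 16S. Assays do differ in sensitivity, and low-yield extracts get diluted less. However, humic substances should be most abundant in the older soils, which would flatten the rise. With PowerSoil cleanup, BSA and level 16S counts, I find this explanation unlikely. A shared PicoGreen error would also cancel in the ratios to 16S.

I would next consider primer coverage, since young soils might hold denitrifiers with nirK or nosZ variants that the primers miss. That limits how widely I would generalise, but two genes rising together every month makes a simple mismatch artefact unlikely.

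I would conclude that bacteria carrying the targeted nirS and nosZ genes become roughly ten times more abundant relative to the whole bacterial community along the chronosequence, consistently across the sampled months. That indicates greater genetic potential for denitrification, including nitrous oxide reduction. It does not measure rates or abundance per gram, or separate age from the accompanying changes in organic matter, clay and salinity.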